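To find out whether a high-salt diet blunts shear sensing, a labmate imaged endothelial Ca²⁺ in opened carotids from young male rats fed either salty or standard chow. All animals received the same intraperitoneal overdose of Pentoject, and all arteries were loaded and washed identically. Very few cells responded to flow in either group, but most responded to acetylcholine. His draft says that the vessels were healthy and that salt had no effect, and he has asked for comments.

Repeat the standard-chow controls using CO₂ euthanasia before drawing any conclusion about salt. Use a rising concentration at the approved fill rate, and confirm death by an approved neck-sparing method such as femoral exsanguination. Nearly every control cell should respond to flow, so his controls have left no room to detect a reduction.

Pentoject is the leading suspect. It can almost extinguish this response, the suppression outlasts washing, and applied acetylcholine still works. Giving it to both groups may simply have silenced both.

For the repeat, he should verify perfusion and deliver about 2–2.5 dyn/cm² using fresh, agonist-free saline containing 5 mM glucose and 2 mM pyruvate. He should apply 100 nM acetylcholine separately and report the percentage responding to each stimulus. If flow responses return, the diet comparison needs rerunning with CO₂.

His methods should give the brand, manufacturer, batch and excipients, since Euthatal lacks this effect at the same pentobarbital dose. The brand difference is unexplained and rests on one laboratory's work, so any substitute needs its own flow comparison with CO₂.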